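Why might blocking something important change almost nothing? Certain vaccine adjuvants make cultured immune cells release two brakes on T cell division, nitric oxide and prostaglandin E2. Lift the first, and the T cells barely respond. Lift both, and you discover how much it mattered.

Or take bacteria that draw iron from the blood protein transferrin. Delete their receptor and they may grow normally, probably on iron that the protein sheds. Add enough chelator to mop up free iron, and the mutants stop growing while normal cells carry on. In each case, you see one pathway clearly only once its partner is shut down.

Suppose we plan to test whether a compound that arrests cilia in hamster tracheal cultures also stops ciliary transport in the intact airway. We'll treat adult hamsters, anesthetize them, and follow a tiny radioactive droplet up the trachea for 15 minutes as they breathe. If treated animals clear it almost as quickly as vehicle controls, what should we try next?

Before raising the dose, notice that we would again have applied one block and watched only the endpoint, which an unblocked pathway could preserve. The compound is our receptor deletion, and expiratory airflow may be our free iron. We risk discarding a compound that works.

For hamsters, that's only a suspicion. In mice, breathing can keep clearance near 80% of normal despite immotile cilia, though labs don't all agree. And since airflow chiefly takes over when cilia stop, there is no constant to subtract.

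So apply both blocks. Compare compound and vehicle in breathing animals, and in animals given tracer immediately after euthanasia, horizontal at 37°C. Start imaging within half a minute and fit the early slopes. Check that vehicle controls retain most of their clearance after death. If they do, and treated animals now clear almost nothing, breathing was hiding the ciliary arrest.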